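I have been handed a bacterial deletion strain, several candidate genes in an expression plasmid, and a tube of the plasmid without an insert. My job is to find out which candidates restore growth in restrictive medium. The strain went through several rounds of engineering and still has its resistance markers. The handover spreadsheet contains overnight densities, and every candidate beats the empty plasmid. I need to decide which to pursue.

Before ranking anything, I need to know whether my baseline is sick. An empty vector can promote prophage lysis that an insert relieves, making irrelevant genes look useful. I will grow plasmid-free and inactive-insert cultures beside it in restrictive and replete media, read every six minutes, and examine linear plots for early dips that overnight densities miss. I will also test supernatants from around any dip for plaques. If only the empty vector falters, I will replace it with a control that tracks the plasmid-free host, then pursue candidates that beat it specifically under restriction.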